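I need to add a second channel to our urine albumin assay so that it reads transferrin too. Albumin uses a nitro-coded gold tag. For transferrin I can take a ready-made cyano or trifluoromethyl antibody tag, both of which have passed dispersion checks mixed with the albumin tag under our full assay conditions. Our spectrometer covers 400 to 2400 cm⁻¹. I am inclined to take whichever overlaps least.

Is there any reason to look beyond the spectra? There would be if I were coating 60 nm citrate gold in dilute borate. There, para amino, hydroxy and methoxy thiophenols at around 4 µM cause aggregation, polar or not, and I would first shortlist groups with Hammett σp comfortably above −0.2. But my tags are already made and known to stay dispersed together, so overlap is the proper test. Cyano's 2225 cm⁻¹ band is within range and far from nitro's 1336 cm⁻¹. I will take the cyano tag.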